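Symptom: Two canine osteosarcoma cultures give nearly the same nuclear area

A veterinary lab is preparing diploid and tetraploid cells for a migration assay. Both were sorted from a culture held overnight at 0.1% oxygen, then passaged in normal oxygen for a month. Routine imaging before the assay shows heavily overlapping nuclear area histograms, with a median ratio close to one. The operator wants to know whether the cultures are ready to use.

Possible cause: The diploid fraction's nuclei may have enlarged. Severe hypoxia can have effects that appear several passages after reoxygenation, even in correctly sorted cells, possibly through delayed failure of cytokinesis. A ratio between the two cultures cannot tell you whether both are small or both are large. Evidence for this drift comes from one human line, so it needs testing in dog cells.

What to do:

1. Obtain a reference that never experienced hypoxia. This matters most. Use sorted diploids at a matching passage, or unexposed parental cells if those are unavailable.
2. Image all cultures identically and compute log2(area / reference median) for every nucleus.
3. Bin the pooled values on one scale that includes the largest nuclei. Record each median ratio and the fraction beyond the reference's 95th percentile. Doubled volume at unchanged shape corresponds to about 1.6 times the area.
4. Retrieve any images taken just after sorting. Exposed diploids that began small and grew, beside a steady reference, support drift. The final overlap alone cannot show that the sort failed or that tetraploids reverted.
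5. Measure present ploidy in every culture by DNA cytometry or chromosome counts. Matching sizes do not establish matching genomes or behavior.
6. Review initial purity and repeat independent sorts, because a few contaminating tetraploids could have taken over. Collect both ploidies from exposed and unexposed cultures, using a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M.
7. Follow those four fractions and the parental line, measuring immediately, every few passages, and on assay day.

Before proceeding: If the assay requires exposed cells that are still diploid, use them soon after sorting and confirm their DNA content. Record oxygen history and passage with every migration result, and include the unexposed fractions in the assay.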